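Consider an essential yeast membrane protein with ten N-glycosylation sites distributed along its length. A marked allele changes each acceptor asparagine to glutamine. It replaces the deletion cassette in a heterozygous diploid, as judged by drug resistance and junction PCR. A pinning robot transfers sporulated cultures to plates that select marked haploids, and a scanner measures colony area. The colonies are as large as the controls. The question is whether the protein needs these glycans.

Each scanned colony has passed through integration and then survival. During integration, the wild-type homolog can erase substitutions by recombination or repair without altering the marker or junctions.

Let p be the fraction of integrants with the complete allele, v the survival probability of their marked spores, and w that of spores with incomplete alleles. Assuming equal sporulation and no other rescue, the complete fraction among survivors is

F = pv / [pv + (1 − p)w].

Reading colony size as the mutant's phenotype assumes F = 1. But if the complete allele is lethal, v = 0 and F = 0, however rare the losses are. Since p is not established and v is what we want to learn, genotype must be measured separately.

1. Sequence the whole gene from single haploid colonies of several independent transformants. Score all ten sites, especially those near fragment ends or far from the marker. Mixed peaks suggest an additional wild-type copy.

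2. Expose the deaths that bulk selection hides by dissecting tetrads. Expect four viable spores and 2:2 segregation. If marked spores die, sequence the parent's integrated allele, which may be complete.

3. Assign each measurement to the observed genotype. Reverted sites are untested, and because losses can occur even when v = w, they need not be important.

4. If reversion recurs, remove the integration step by using a centromeric plasmid with the complete allele and native promoter. Recover haploids carrying deletion and plasmid, sequence again, and control for copy number with wild type on the same vector.

5. As a proxy for glycosylation, divide shifted by total protein signal and normalize to wild type on the same gel, using at least three independent samples.

6. Test trafficking kinetics, localization, and backgrounds lacking parallel pathways.

Normal growth then shows that glycans at the confirmed sites are unnecessary under these conditions, although other sites may matter.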